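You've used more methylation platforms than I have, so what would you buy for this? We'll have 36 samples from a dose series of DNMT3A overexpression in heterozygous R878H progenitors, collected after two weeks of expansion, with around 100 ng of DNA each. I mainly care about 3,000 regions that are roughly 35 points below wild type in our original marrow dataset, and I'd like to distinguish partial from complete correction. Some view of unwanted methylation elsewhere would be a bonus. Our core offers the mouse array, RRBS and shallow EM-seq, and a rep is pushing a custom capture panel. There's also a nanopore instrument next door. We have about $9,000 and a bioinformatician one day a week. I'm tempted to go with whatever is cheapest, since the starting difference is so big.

I'd buy shallow EM-seq at about 2x to 3x. It handles 100 ng comfortably and should fit $250 a sample, though get a quote. Pooling reads across your 3,000 regions will separate partial from complete correction, and you'll see broad unwanted methylation with one standard pipeline.

You won't get reliable calls on individual regions. If you need those, choose capture, provided the panel and sequencing fit the budget. RRBS and the array will probably miss many of your regions, so check the overlap before being tempted by price.

Expect your 35 point gap to shrink. R878H/+ cells partly remethylate with vector alone, probably because cytokine culture keeps DNMT3A high. As a cautious guess, plan for half the gap, which needs about four times the replicates. Sequence vector-only mutant and equally cultured wild-type cells first, three of each, to measure the gap and define zero and complete correction before committing the rest.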